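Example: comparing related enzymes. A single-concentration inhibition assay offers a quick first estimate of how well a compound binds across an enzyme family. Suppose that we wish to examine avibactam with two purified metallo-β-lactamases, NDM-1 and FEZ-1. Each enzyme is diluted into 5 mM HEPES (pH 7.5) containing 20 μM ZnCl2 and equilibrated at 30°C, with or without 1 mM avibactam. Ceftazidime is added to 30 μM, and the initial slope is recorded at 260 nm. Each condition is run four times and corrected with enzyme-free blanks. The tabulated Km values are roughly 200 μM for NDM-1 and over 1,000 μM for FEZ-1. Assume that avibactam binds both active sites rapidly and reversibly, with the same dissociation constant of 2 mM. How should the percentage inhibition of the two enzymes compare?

Avibactam and ceftazidime compete for the active site, so the fractional inhibition is (I/Ki)/(1 + S/Km + I/Ki). For both enzymes, I/Ki is 0.5. The different Km values might seem to spoil the comparison, since substrate protects the enzyme that it occupies more fully. However, 30 μM is well below both values: S/Km is about 0.15 for NDM-1 and under 0.03 for FEZ-1, so neither gains much protection. Differences in turnover number cancel when each rate is divided by its own uninhibited control. Substitution gives 0.5/1.65 for NDM-1 and about 0.5/1.52 for FEZ-1. The two enzymes should therefore show nearly the same inhibition, about 30% and 33%, respectively.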